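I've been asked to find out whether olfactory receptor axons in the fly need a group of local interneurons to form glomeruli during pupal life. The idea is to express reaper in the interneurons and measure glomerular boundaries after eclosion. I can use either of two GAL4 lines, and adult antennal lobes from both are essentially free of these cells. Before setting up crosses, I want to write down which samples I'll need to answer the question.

Ordinarily I'd show an adult lobe without interneurons and call the ablation complete, but that says little about the days when glomeruli were forming. In T4 neurons expressing hid, dendritic signal hangs on for days, and drivers with the same adult outcome leave very different amounts in pupae. I can't assume those rates for reaper in the antennal lobe, so I'll check directly.

My sample list needs pupae spanning glomerulus formation as well as adults, each with same-stage controls lacking reaper. All will carry membrane GFP. For each brain I'll take mean GFP over mean neuropil counterstain, matching region and depth, and then calculate ablated over control. I also need a LexA label, because interneurons that GAL4 hasn't reached would look absent.

If a lot remains, I'll try an earlier line and measure again, checking that the lobe and its incoming tracts survive. Normal boundaries will count as evidence only for stages when the interneurons were mostly gone. The main crosses will use whichever line leaves least then without wrecking the tissue.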